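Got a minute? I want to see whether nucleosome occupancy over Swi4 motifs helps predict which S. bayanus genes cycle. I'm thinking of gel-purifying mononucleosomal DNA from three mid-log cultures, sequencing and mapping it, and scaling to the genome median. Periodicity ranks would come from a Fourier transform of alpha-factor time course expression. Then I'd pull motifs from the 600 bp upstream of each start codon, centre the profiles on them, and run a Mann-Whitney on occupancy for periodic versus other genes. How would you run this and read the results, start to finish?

Let's start with whether you'll have enough sites. A Swi4 motif such as CRCGAAA should occur by chance in roughly a tenth of 600 bp promoters, giving several hundred genes, against perhaps a hundred real targets. Those chance sites are useful, since you're asking whether occupancy distinguishes them from working ones. With roughly 100 periodic genes and 500 others, you could detect a shift of about a third of a standard deviation.

Unsynchronised cultures could hide an opening confined to late G1, perhaps a fifth of the cycle. However, many Swi4 sites lie in regions depleted of nucleosomes throughout the cycle, so I'd expect dilution of the contrast without losing it. Position also matters: a depleted region spans roughly 150 bp of your 600, so occupancy will partly track distance from the gene. That still counts as prediction, and you can adjust for it.

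I'd go ahead. Digest the three cultures with micrococcal nuclease to a similar extent, roughly 80% mononucleosomes, purify the band near 150 bp, sequence paired ends, map to S. bayanus and scale each library to its median. Confirm alpha-factor arrest and release by budding, sample about ten times per cycle for two cycles, and score at the period you observe, checking that high scorers peak again after the pheromone response fades. Fix your periodic cutoff beforehand. Scan both strands, plot motif-centred profiles, and reduce each promoter to one occupancy value, counting shared divergent sites once. Then run the Mann-Whitney among motif-bearing genes.

The likeliest result is a deeper trough over motifs in periodic genes, with considerable overlap. Divide U by the product of the group sizes to get the area under the ROC curve, oriented so that low occupancy predicts cycling: 0.5 means no information and about 0.7 is useful. If occupancy also improves held-out prediction beyond motif count, position and GC content, it adds information of its own, though that doesn't show it causes cycling.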